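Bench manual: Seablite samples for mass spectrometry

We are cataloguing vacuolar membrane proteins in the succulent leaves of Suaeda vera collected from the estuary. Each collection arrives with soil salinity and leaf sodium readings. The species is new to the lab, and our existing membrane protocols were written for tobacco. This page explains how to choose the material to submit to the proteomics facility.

Establish the tonoplast's density before reusing any 22% sucrose cut. That cut would miss most Salicornia bigelovii shoot tonoplast, estimated at 26–31% (w/w), or 1.11–1.13 g/mL. Seablite may or may not behave similarly.

1. Homogenize in buffer adjusted with sucrose to leaf sap osmolality. Standardize EDTA and magnesium, since bound ribosomes weigh down endoplasmic reticulum.
2. Centrifuge microsomes on a continuous 20–45% gradient at 4°C and 100,000 × g for 14 hours, so that they approach equilibrium.
3. Collect twelve equal fractions and measure their sucrose by refractometry, because these readings determine later steps.
4. Immunoblot each for V-ATPase to find where most tonoplast lies. The cleanest fraction may hold only a small share.
5. Check P-type H⁺-ATPase, PsbA, and mitochondrial and endoplasmic reticulum markers, since contaminants would enter the catalogue.
6. Pool the tonoplast peak, or bracket it with two steps and take their interface, so that the sample represents most of the membrane.
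7. Reserve any transport aliquots before carbonate or urea washing, which opens vesicles and disables pumps.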